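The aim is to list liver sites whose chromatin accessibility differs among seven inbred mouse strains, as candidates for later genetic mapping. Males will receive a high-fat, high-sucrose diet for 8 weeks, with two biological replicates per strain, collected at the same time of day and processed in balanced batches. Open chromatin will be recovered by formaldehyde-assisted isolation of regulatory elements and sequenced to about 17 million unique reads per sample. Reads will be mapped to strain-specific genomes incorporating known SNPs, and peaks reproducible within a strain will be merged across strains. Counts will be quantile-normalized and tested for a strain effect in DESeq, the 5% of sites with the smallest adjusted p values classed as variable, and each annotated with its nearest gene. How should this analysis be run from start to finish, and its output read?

Read the output as a ranked list of liver sites with the strongest evidence of differing accessibility among these strains, in males on this diet. It is a suitable candidate list for mapping.

Balanced batches and a fixed collection time keep handling and circadian effects from tracking strain, while strain-specific genomes reduce mapping bias. Merging peaks across strains retains sites that are open in only some of them. With two replicates, DESeq relies on sharing dispersion information across sites, so large differences at well-covered peaks will rank highest. The 5% cutoff is a chosen fraction, so report the adjusted p value it corresponds to, along with each site's effect size and seven strain means.

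Could a single unusual strain supply many of the top sites? It could, but that would matter only for a claim that variation is spread evenly among strains. A site that is reproducibly open or closed in just one strain still meets the aim, and it can be mapped in a cross between that strain and a contrasting one. Such sites stay on the list, and the strain means show which parents to choose.

Treat the nearest gene as a provisional label, since regulatory elements can act over long distances. Take forward the sites with large differences and close replicate agreement, and let the mapping establish whether local or distant variants control them.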